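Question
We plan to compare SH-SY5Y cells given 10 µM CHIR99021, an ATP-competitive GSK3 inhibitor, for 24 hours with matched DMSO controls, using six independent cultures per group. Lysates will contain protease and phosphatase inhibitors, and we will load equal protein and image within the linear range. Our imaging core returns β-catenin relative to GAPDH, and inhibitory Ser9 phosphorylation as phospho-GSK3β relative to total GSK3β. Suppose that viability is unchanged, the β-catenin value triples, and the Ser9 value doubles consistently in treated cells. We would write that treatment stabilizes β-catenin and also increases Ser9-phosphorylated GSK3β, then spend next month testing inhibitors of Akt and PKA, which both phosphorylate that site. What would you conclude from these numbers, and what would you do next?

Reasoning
The β-catenin result is what we would expect, since GSK3 marks it for destruction and CHIR blocks that activity. A threefold rise with unchanged viability fits stabilization well, and GAPDH would have to fall by two thirds at equal protein loading to fake it.

The Ser9 result needs more thought. CHIR occupies the ATP site, so it doesn't need Ser9 phosphorylation to work, although feedback through a kinase or phosphatase could certainly raise it. Could the increase be a handling or imaging artifact? Phosphatase inhibitors, linear detection and consistency across six cultures make that unlikely.

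But look at what the core actually gives us. It is phospho-GSK3β divided by total GSK3β, and we are treating the denominator as a loading control when it is the drug's own target. Twenty-four hours is plenty of time for its abundance to change, and inhibitors can alter the turnover of the kinases they bind. If total GSK3β halved while the phospho band stayed put, we would get exactly this doubling. We could even get it with both bands falling. Equal loading wouldn't prevent that, and replication would just reproduce it. I don't know that total GSK3β falls in these cells, but nothing in the reported numbers excludes it.

Would that change next month's work? It would, because a larger phosphorylated fraction could reflect preferential loss of unphosphorylated protein, with no extra kinase activity. Akt or PKA inhibitors might still lower the ratio by removing basal phosphorylation, and we could mistake that for confirmation.

So I'm confident that β-catenin accumulates, and for now I would say only that the phospho-to-total ratio rises. Before ordering inhibitors, ask the core for the separate phospho and total GSK3β intensities from the existing images, and normalize each to GAPDH from the same samples. That should take an afternoon. If total holds steady and phospho doubles, your sentence stands and the kinase experiments are reasonable. If falling total explains the ratio, spend the month on why GSK3β is being lost.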